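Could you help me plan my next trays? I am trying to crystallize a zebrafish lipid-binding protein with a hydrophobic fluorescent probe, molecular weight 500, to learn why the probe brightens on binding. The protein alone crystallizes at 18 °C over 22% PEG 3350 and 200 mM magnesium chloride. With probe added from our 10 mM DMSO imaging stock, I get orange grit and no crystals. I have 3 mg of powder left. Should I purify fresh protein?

Keep your protein for now and change the probe's solvent. The grit is probably probe that came out of solution when the DMSO was diluted. Imaging needs very little probe, whereas these drops must hold nearly millimolar amounts. Using less could leave the pocket partly empty.

First, make a vehicle of 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Dissolve 1 mg of powder in 200 µl to reach 10 mM. The surfactant probably carries the probe in micelles once diluted.

Then combine 1 µl protein with 1 µl reservoir, add 0.2 µl of the new stock, and equilibrate as before.

This recipe is only a starting point and is unproven for your protein, so put a DMSO row on the same tray. For both solvents, include drops without protein, where grit indicates insoluble probe, and drops without probe, where precipitate suggests that the protein dislikes the mixture.

If crystals appear, confirm the probe in an omit map, even if they look orange.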